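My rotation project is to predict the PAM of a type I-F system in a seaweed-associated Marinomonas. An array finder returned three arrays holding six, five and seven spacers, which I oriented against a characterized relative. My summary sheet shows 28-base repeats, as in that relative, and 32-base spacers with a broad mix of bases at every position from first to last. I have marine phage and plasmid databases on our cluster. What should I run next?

Run the standard target search on your eighteen spacers unchanged. Arrays as small as yours are sometimes annotated with a truncated repeat, and the missing piece then shows up as a block common to one end of all the spacers. Your sheet shows variation right out to both ends and a repeat of the expected length, so the boundaries can stand.

Use a short-query search against both databases and drop hits that fall in other CRISPR arrays. Score each remaining match over all 32 bases, keeping those with no more than about three differences. From the strand that reads the same as the spacer, retrieve ten bases before and after the target. Merge redundant targets and plot the two sides separately.

Look for a signal immediately 5′ of the protospacer, and make sure that several unrelated spacers contribute to it. With only eighteen queries you may get too few hits, in which case adding coastal virome assemblies is a sensible next move. Whatever motif emerges is a candidate that still needs an interference experiment.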